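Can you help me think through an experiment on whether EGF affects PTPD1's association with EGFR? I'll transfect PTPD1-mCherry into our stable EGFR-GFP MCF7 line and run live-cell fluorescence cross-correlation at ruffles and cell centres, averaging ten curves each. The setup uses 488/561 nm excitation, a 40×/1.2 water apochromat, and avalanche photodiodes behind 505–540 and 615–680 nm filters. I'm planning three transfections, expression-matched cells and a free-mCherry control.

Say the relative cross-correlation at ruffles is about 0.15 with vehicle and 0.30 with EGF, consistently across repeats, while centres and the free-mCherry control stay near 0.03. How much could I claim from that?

The natural reading is that EGF increases the amount of PTPD1 moving together with EGFR at ruffles. Vehicle is already well above your 0.03 background, suggesting some basal association, while centres show none detectable.

With two lasers, I'd consider whether the green and red volumes overlap imperfectly. That lowers cross-correlation, though, and by roughly the same factor with vehicle and EGF. To create your difference, overlap would have to improve systematically with EGF, at the same kind of site on the same optics, in every repeat. Reaching 0.30 also shows that the overlap is good enough to detect complexes. It only means that 0.30 shouldn't be read as literally 30% bound. Meanwhile, the low free-mCherry value argues against bleed-through or ruffle movement as the source, and matching expression keeps the ratios comparable.

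You can claim that EGF roughly doubles the relative cross-correlation at ruffles, indicating increased local association of tagged PTPD1 and EGFR in shared complexes, whether they bind directly or through partners.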